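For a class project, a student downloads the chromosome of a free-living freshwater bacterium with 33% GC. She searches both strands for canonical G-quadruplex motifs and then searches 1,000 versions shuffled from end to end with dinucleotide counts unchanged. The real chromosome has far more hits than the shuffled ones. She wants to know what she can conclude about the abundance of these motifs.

Counts like hers arise wherever several guanine runs fall close together, which happens disproportionately often in G-rich stretches. In AT-rich chromosomes, such stretches can extend a kilobase or more.

**Why might her comparison exaggerate the excess?**
Her shuffles dilute those stretches across the chromosome, removing the conditions that favor chance hits. She can look for them by excluding motifs and measuring runs of at least three guanines in 200-bp bins out to 1 kb. Densities above the genome average expose the problem.

**Which comparison should support her conclusion?**
She should preserve dinucleotides separately within non-overlapping 1-kb windows, rejoin the shuffled windows in order, and rescan identically, 1,000 times. If b versions equal or exceed her count, p = (b + 1)/1,001. She should report counts and log2((observed + 0.5)/(null mean + 0.5)), and try 200-bp windows because the ideal scale is unproven.

**What if the excess disappears at 1 kb?**
Local composition is then sufficient to explain the count, and she should not claim enrichment. Individual motifs may nevertheless be functional.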